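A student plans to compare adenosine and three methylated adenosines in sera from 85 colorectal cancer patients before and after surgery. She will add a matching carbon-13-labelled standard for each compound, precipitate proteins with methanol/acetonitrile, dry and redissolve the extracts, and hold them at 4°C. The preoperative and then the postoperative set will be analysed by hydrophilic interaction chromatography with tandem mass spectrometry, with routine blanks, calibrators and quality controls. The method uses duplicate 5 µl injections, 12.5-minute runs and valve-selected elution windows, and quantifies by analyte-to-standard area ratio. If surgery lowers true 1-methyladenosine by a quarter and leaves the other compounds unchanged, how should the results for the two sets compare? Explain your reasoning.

Let's start with the clock. We have 170 samples, injected twice at 12.5 minutes each, which makes about 71 hours before adding calibrators and controls. Each postoperative sample runs roughly a day and a half after its partner, so we should ask whether anything that changes with time could imitate or hide an effect of surgery.

Sensitivity could certainly drift over three days as the source gets dirty. But we are measuring each analyte against a carbon-13 version that enters the source at the same moment. If response falls by 30%, both areas fall by 30% and the ratio stays put. To rival our effect, the ratio itself would have to move by something approaching a quarter, whereas a few percent is a reasonable rough expectation.

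Next, retention can wander in hydrophilic interaction chromatography, and the valve could then send part of a peak to waste. Since the carbon-13 standard co-elutes, we would clip both peaks alike. A severe shift would show up as shrinking or missing standard peaks, including in the quality controls, so we would see failed injections instead of a believable decrease.

Finally, we have the wait in the vials, where 1-methyladenosine could rearrange to N6-methyladenosine. That reaction is driven by alkali and warmth, and should be slight at 4°C in a typical acetonitrile-rich extract. The label is already present and would be lost at the same rate, protecting the 1-methyladenosine ratio anyway.

So we should see postoperative 1-methyladenosine at about 75% of its preoperative value, with adenosine and the other two methylated forms essentially unchanged apart from ordinary scatter. Interleaving each patient's pair would be a cheap improvement, but with matched labels and passing quality controls, the planned order should recover the true result.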